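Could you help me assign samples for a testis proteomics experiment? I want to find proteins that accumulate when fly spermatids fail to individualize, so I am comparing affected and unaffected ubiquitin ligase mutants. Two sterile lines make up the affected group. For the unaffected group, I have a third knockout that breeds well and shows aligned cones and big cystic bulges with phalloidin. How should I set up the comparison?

First establish where that third knockout belongs. A line like yours can fail in about half its cysts, which would blur your comparison. Good cysts provide the offspring, and cones can travel without separating spermatids. How often this happens is unknown.

Examine mature cysts by transmission electron microscopy in several knockout males and matched controls, aged two to four days. Score whether each spermatid has its own membrane, then separately whether its cytoplasm is gone. Label the line unaffected only if both defect fractions, calculated per male, match controls within a preset margin.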